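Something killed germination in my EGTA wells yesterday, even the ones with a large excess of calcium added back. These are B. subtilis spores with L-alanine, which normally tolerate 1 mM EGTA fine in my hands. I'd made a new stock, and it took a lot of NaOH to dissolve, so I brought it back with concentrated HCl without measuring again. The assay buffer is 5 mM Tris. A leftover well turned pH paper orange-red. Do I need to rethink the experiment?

No, the wells were almost certainly just too acidic. Orange-red on universal paper means roughly pH 2 to 4, where alanine germination of B. subtilis is blocked regardless of calcium. You probably overshot with the HCl, and 5 mM Tris has very little capacity to absorb that. Adding calcium can make it worse, because EGTA releases about two protons for each calcium it binds.

Check the stock's pH to confirm, then do the following:

1. Remake the stock, since the old one also carries an unknown amount of salt. For 100 mM, stir 1.90 g of EGTA free acid in 40 mL of water and add NaOH gradually until it dissolves and holds at pH 7.5 to 8, then make up to 50 mL. Needing a little over two equivalents of base is normal, about 1.1 mL of 10 M NaOH here.
2. Raise the buffer to 50 mM Tris or HEPES at your usual pH. Set Tris at the assay temperature, as it drops about 0.3 units between room temperature and 37 °C.
3. Measure the pH of each complete mixture before adding spores, especially the calcium add-back.
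4. Run a small test with fresh aliquots of spores, comparing no alanine, alanine alone, alanine with 1 mM EGTA, and alanine with EGTA plus 2 mM CaCl2.

I would expect all three alanine conditions to germinate. If alanine alone fails, check the alanine stock and any heat activation step. If only the EGTA wells fail at the correct pH, recheck the weighing and dilution, and try another bottle. Discard yesterday's results, since they say nothing about a calcium requirement.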